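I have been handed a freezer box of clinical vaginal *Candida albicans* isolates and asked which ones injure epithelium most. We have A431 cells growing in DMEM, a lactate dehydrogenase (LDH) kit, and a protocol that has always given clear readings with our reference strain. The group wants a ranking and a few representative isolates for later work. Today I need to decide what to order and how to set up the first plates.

What has to happen before LDH appears? The fungus must make hyphae and secrete candidalysin. Our reference does that unusually easily, but most vaginal isolates barely filament in serum-free DMEM. Copying our protocol could give me a healthy positive control beside a plate of false negatives.

I will therefore order RPMI-1640. Adding serum would be a poor shortcut, since it contributes LDH and pushes even reluctant isolates into hyphal clumps.

I will starve confluent monolayers of serum overnight in RPMI, then replace it with 100 µL of serum-free, phenol red-free RPMI. Another 100 µL of that medium will carry one yeast per 100 epithelial cells. After 24 hours at 37°C in 5% CO₂, I will spin gently and assay the supernatant. My score will be 100 × (isolate − uninfected)/(reference − uninfected), and values around 10–30% should not worry me.

The evidence against DMEM is limited, so I will first try several isolates in both media and look for hyphae. I will pick representatives only once their damage holds up across independent runs.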